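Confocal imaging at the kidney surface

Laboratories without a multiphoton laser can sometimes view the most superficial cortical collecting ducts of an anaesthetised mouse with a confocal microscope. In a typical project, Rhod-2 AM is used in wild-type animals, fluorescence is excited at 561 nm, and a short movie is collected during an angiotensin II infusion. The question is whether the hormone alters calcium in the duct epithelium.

A confocal calcium trace arises only from cells holding indicator, so delivery matters whatever the optics. A subcapsular injection lights up proximal tubules yet puts almost no Rhod-2 into collecting ducts, with or without a transport blocker. More laser power cannot make those cells report calcium.

Use micropuncture instead. Identify distal segments by the delayed arrival of an intravenous green tracer, and slowly introduce approximately 100–200 µM dye into their lumens or the surrounding interstitium. Thirty minutes later, confirm that the ducts still flow and that their cytoplasm is brighter than that of uninjected ducts at the same depth. This check matters because the route rests on limited, qualitative multiphoton evidence.

Successful loading can reveal cells that brighten about threefold with no hormone present. To avoid crediting these events to angiotensin II, collect one frame per second over matched baseline and infusion periods. Normalise background-corrected fluorescence to its level between peaks, then compare changes in its mean and peak rate with those in vehicle-infused mice. Monitor lumen width for flow changes, and end with local ATP to test silent cells.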